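When a gene that many tissues need is deleted in mouse photoreceptors, the choice of Cre driver can change the phenotype, even between lines named for the same promoter. The 12-kb Crx-Cre recombines in the retinal pigment epithelium (RPE) as well as photoreceptors, and appears to act in the brain. The 219-kb bacterial artificial chromosome line, BAC-Crx-Cre, recombines in the neural retina, with no detectable RPE recombination. In mice lacking the chaperone HSP90α body-wide, deleting its paralog HSP90β with the 12-kb driver produces whorls in the photoreceptor nuclear layer, small bodies and misaligned teeth. With the BAC driver, growth is normal and early retinal layering is grossly intact, yet most photoreceptors fail to form outer segments. A defect seen with the 12-kb driver therefore cannot simply be assigned to photoreceptors.

1. Use BAC-Crx-Cre for this kind of deletion, and confirm which construct you have, because "Crx-Cre" can mean either line. Deletion outside the neural retina is the likely reason for the 12-kb line's systemic defects and a possible reason for its whorls. The whorls could instead reflect earlier, broader or more complete deletion within the retina, so normal layering with the BAC driver does not prove that layering is independent of your gene.

2. Do not treat a healthy single-paralog knockout as validation of a driver. With HSP90α intact, deleting HSP90β gives normal retinas with either line. Remaining activity can conceal off-target deletion until the backup is removed.

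3. Confirm protein loss by staining retinal sections. In the BAC double knockout, HSP90β persists in the inner retina, and whole-retina immunoblots miss its loss from photoreceptors.

4. Examine structure early enough to separate failed development from degeneration. Postnatal day 9 works for layering and outer segment formation in the BAC double knockout, whereas only a few rows of photoreceptor nuclei remain by day 17.

This difference in phenotype is known for the cytosolic HSP90 pair, and it isn't established for other essential genes, including those with no paralog. Either line can show that photoreceptors tolerate a deletion, provided that they have lost the protein and the retina stays normal, as with HSP90β alone. When your deletion removes a function that the RPE or other tissues are likely to need, choose BAC-Crx-Cre by default.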